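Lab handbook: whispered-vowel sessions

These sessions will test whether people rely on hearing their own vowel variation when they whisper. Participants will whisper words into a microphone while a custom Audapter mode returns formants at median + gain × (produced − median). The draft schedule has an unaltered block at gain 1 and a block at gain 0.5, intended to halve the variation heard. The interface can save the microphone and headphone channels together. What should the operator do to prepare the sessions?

1. Pilot gain 0 before fixing the schedule. With ordinary speech, this mode leaves about half the mid-vowel deviation at that setting, although the equation predicts none. Whispers may give a different fraction. Do not substitute a magnification check, since gain 2.5 is accurate on average even while attenuation falls short.

2. Collect unaltered baseline whispers, and find each participant's median F1 and F2 for each vowel. These define the center from which deviations are measured.

3. Save both channels at gain 0 and gain 1. The headphone audio shows what was delivered, and gain 1 shows whether the channels agree when no change is requested.

4. Track both formants offline over 40–60% of each vowel. For questions about correction within a vowel, add 5–30%, because a mid-vowel value need not describe the early feedback.

5. Calculate c = 1200 × log2(F / median) for each formant and D = sqrt(c1² + c2²) for each trial. This puts both formants on one proportional scale.

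6. Calculate R = mean heard D / mean produced D separately for each participant and gain. The reduction varies between people, and a group average can conceal someone who receives none.

7. Exclude participants with R of 1 or more under attenuation, since their recordings show no reduction. Write this rule down before collecting data.

8. Report R with the gain. Describe unchanged whispering as no detectable effect of the measured reduction, because the remaining variation might still be audible and useful.

9. Choose the setting from the pilot. If gain 0 already leaves about half, try a gain near 0 first in place of the drafted 0.5. If average R is clearly below half, raise the gain. Record again at the chosen setting, and enter it in the schedule when average R is close to 0.5.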